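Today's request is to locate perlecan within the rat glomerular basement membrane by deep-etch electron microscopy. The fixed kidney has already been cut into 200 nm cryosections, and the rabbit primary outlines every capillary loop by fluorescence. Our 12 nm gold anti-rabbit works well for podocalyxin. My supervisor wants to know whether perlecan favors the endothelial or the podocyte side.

The natural first try is primary followed by our proven gold, but that could leave the membrane almost bare. Podocalyxin is exposed, whereas perlecan lies in a mesh that gold conjugates probably enter poorly, even where fluorescent antibodies succeed.

I will therefore put unconjugated goat anti-rabbit IgG between the primary and a 12 nm gold anti-goat. This bridge may reach buried primaries and offer the gold more accessible sites.

After refixing and quenching, I will block in 2% IgG-free BSA, without goat serum, and then apply primary, each overnight at 4°C. Next comes the bridge for two to three hours at our fluorescent secondary's concentration, then gold at 1:15 for two hours, both at room temperature. I will wash after every antibody and finish in 2% glutaraldehyde.

The benefit is not established for every target, so I will compare particles per membrane length with two-layer, no-primary and no-bridge sections. Up to 10–15 nm of added offset is tolerable for sides over 100 nm apart.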